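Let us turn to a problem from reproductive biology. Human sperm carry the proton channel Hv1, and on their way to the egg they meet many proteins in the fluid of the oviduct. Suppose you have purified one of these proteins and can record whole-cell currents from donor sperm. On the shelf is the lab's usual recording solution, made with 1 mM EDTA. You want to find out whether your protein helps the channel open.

Your most consequential decision is which bottle you pick up. EDTA is there because trace zinc inhibits Hv1, but chelators themselves favor opening. In transfected HEK293T cells, expect a negative shift of around 40 mV, enough to leave albumin with no visible effect. In sperm, expect something nearer 10 mV, with albumin still working. Masking therefore depends on the preparation, and you must measure it for your own cells and protein.

So begin without chelator or added divalent ions. A starting recipe, which you may need to adapt for sperm, has 100 mM NaCl and 10 mM glucose on both sides, with 100 mM HEPES at pH 7.5 outside and 100 mM Bis-Tris at pH 6.5 inside. Then record four conditions at matched pH: nothing added, protein only, 1 mM chelator only, and the two combined. Albumin is your positive control.

Hold the cell at −60 mV and give a 1.5 s pulse every 10 s, working up to +60 mV. Divide each current by its driving force, G = I/(V − Vrev), and find the midpoint V½ from G = Gmax/[1 + exp(−zF(V − V½)/RT)].

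Now imagine that the protein shifts the midpoint only when chelator is absent. Was it just mopping up zinc? You cannot tell, because a voltage sensor already pushed to its limit would behave the same way.

To separate those explanations, move to transfected cells. Try H140A, whose weak zinc binding should shrink a response that relies on zinc removal. Exchange the S3–S4 loop with an unresponsive homolog and mutate its residues, remembering that H193 also binds zinc. Finally, test association by FRET or single-molecule colocalization against an unrelated protein of similar size. We need these independent checks because we still do not know exactly how chelators shift gating, and binding and metal removal could both be involved.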